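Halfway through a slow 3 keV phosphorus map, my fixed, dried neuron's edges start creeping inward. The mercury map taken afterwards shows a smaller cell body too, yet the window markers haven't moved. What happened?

Your neuron has most likely shrunk from radiation damage. At 3 keV, the cell absorbs X-rays strongly, and a slow scan can deliver enough dose to break bonds, drive off material and contract even a fixed, dried specimen. The stationary markers argue against stage drift, and the smaller mercury outline shows that the change persisted.

Dried cells don't shrink under the beam in every setup, so confirm it by comparing the cell under a light microscope with any earlier image and with unscanned neighbours. If those have shrunk too, suspect further drying in the helium or vacuum, and let the next window equilibrate in the chamber before scanning.

For the next attempt, I'd make these changes:

- Photograph a fresh cell, then map mercury first at about 13 keV, above its 12.28 keV edge. Finish all the mercury maps before dropping the energy.
- Fit phosphorus from those same spectra. It will be weaker, but with helium or vacuum it may outline the cell body well enough to skip 3 keV.
- If you need the 3 keV map, start with a fifth to a tenth of the exposure, using a shorter dwell or attenuation, and bin pixels afterwards. Focus on a spare cell and close the shutter between scans.
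- Collect several fast frames and sum only those taken before the edge moves. Damage mainly follows total dose, so the benefit is being able to discard the late frames. A trial on a spare cell will show your limit, and I'd stay below half of it.

If you can't get enough phosphorus counts within that limit, use frozen hydrated cells on a cryostage, which greatly reduces mass loss, or take the outline from the optical image.

For this neuron, don't trust either map for size, concentration per area or fine colocalisation, and don't stretch one to fit the other, because the shape changed during the scan. Aligning on the window markers only corrects drift, so surface mercury could appear to lie inside the earlier phosphorus outline. Even total mercury needs checking against cells that weren't exposed at 3 keV, since mercury can be lost under the beam.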